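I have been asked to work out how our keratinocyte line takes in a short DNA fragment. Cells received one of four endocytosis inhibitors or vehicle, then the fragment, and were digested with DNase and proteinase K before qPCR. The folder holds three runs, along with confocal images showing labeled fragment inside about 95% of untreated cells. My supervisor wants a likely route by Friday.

Can I use plain treated-to-control ratios? They mislead when only about 1% of cells take up DNA, because a drug that makes a few of the others leaky can admit enough to hide inhibition or multiply the signal. Here, though, 95% already take it up. There is no large, otherwise empty majority to swamp a tiny baseline, so the usual analysis applies. I will normalize the fragment to a genomic reference, divide by vehicle within each run, and propose a route where independent inhibitors of it reproducibly lower the ratio.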